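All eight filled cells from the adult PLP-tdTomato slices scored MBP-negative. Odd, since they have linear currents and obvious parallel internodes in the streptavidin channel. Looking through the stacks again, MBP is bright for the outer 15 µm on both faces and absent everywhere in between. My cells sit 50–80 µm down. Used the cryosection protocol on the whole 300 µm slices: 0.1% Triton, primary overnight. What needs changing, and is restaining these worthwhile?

Your antibody only penetrated about 15 µm, so those eight cells are unscored rather than negative, and they are worth restaining. Linear currents and parallel internodes already make a strong case that they are myelinating oligodendrocytes.

Save your existing stacks, then unmount and wash well in PBS. Block overnight in 5% serum with 1% Triton. Incubate free-floating in primary for three to five days at 4°C with rocking, using 0.5% Triton and 0.02% azide. Give the secondary two days, with several hours of washes after each antibody. The streptavidin signal should survive, but try a spare slice or your least valuable cell first.

Before scoring, check that neighbouring myelin stains at the depth of your cell. Look for MBP along the filled internodes, since mature somata are often negative.

If the centre stays blank, delipidate through graded ethanol, rehydrate and restain, accepting that tdTomato may fade and need anti-RFP. The fallback is resectioning at 40–50 µm, which gives reliable access but risks losing parts of the arbor. For future slices, limit fixation to between two hours and overnight in 4% PFA, and use the long protocol from the start.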